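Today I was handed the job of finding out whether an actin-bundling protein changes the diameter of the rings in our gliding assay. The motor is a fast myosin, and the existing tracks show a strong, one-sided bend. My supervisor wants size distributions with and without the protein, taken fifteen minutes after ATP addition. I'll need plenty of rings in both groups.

The comparison depends on my controls having mature rings by then. Piling on actin would undermine that, because crowding seems to preserve flow-aligned streams, making rings scarce and late. I might wrongly conclude that rings require the bundler.

I'll bind about 2.4 µM actin, wash before ATP, and adjust both groups to roughly 15 filaments/µm², calculated as tracer count/(area × labelled fraction). That value is only a provisional guide, especially with additives, so I'll check that both conditions give stable rings by ten minutes before comparing any diameters.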